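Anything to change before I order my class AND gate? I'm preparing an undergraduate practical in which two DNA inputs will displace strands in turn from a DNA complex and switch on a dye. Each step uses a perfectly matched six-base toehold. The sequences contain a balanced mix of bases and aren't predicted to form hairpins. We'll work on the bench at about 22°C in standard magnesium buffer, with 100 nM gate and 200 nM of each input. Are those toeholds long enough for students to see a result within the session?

**Best answer:** Yes, six is a sensible length here. For mixed-sequence DNA displacing DNA at room temperature, the rate rises steeply over the first few toehold bases and levels off at around six. Your practical sits squarely within that rule.

I'd answer differently if your inputs had to strip DNA off a PNA strand at 37°C. That kind of gate can keep gaining speed up to ten bases, so copying the six-base convention risks a dim, unfinished reaction at reading time. Your complex contains only DNA and runs at 22°C, so lengthening the toeholds should buy you little.

With usual all-DNA rate constants of around 10⁵ to 10⁶ M⁻¹s⁻¹ and your concentrations, expect each step to take from tens of seconds to a few minutes. Anneal the gate and do the normal rehearsal with no input, each input alone and both together. Only the last tube should light up strongly. Note when it stops brightening, put that waiting time on the worksheet, and keep the six-base toeholds.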